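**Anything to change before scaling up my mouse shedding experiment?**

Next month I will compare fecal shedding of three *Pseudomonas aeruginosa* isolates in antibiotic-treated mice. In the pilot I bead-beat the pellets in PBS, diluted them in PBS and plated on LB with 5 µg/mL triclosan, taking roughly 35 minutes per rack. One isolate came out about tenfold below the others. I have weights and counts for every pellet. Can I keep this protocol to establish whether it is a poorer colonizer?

**Best answer:** Plate your PBS homogenates on Vogel–Bonner minimal (VBM) agar with no triclosan. It selects through metabolism and recovers PBS-exposed cells well.

Your current pairing could produce the entire gap. After roughly 30 minutes in PBS, *P. aeruginosa* can remain alive yet form far fewer colonies on LB-triclosan. In feces, one isolate may read tenfold low or worse while another reads correctly. Crowding seems to affect the loss too, so you cannot rescue the pilot with a multiplier.

If you need triclosan, do all homogenizing and diluting in LB broth, quickly and on ice. That works for pure cultures but still needs validation in stool.

The evidence comes from a single laboratory, so test your own isolates. Hold three independent cultures of each in PBS and in LB for your usual 35 minutes, then divide selective counts by plain LB counts. Use a combination that gives about one. Also plate pellets from uninoculated mice to check background. If the gap persists on VBM, poorer colonization becomes a credible explanation.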